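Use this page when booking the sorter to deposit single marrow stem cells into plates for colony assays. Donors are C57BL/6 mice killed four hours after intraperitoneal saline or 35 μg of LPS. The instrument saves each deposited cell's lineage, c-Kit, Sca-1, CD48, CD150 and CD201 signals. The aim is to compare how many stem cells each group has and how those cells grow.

1. Deposit live Lin⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ singlets from both groups, and count that population in an aliquot with beads. Its size should hold at four hours.
2. Leave CD201 out of the sort decision, whether for purity or in place of Sca-1. LPS quickly lowers it, so requiring it mimics depletion and sends responding cells to waste.
3. Report the saved CD201 values separately, so that growth can be related to expression.
4. Pilot other timings, doses or strains, because support for this gate is limited and Sca-1 induction can admit progenitors.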